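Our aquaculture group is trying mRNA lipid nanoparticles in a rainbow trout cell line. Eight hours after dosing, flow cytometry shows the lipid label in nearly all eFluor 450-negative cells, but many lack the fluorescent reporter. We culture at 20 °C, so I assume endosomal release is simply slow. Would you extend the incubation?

Check for injury before extending it. These particles can leave cells well loaded yet barely expressing, and eFluor 450 may call about half of those alive. Whether trout cells behave this way needs testing. Plot your label-positive, reporter-negative singlets on scatter and look for lower forward scatter than in undosed cultures. Stain a fresh, unfixed sample with propidium iodide and Annexin V in calcium-containing buffer, as these detect such injury much more completely. Count shifted, stained cells separately as damaged. Pursue slow release for any non-expressers that remain unshifted and unstained.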